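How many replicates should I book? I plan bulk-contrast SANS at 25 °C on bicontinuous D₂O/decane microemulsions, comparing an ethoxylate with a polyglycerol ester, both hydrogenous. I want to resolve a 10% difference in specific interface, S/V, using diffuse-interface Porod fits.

Best answer: You are imposing one profile on two different interfaces. Whatever a model omits leaks into its free parameters, identically in every replicate. Perfusion MRI, for instance, overstates grey-matter blood flow when neighbouring fluid is assumed to give no signal.

Your fit allows one blurred step. Bulky sugar heads probably add another layer, lowering fitted roughness t and raising S/V. Polyglycerol is also bulky and hydrated, so I suspect that it could fake your difference.

Run one sample of each first. Constrain the background, subtract it, and look for a plateau in q⁴exp(q²t²)I. Using the peak period d and oil fraction φ, calculate (d/2)(S/V)/[φ(1−φ)], which should be about 6–7. A higher value suggests inflation. With a plateau, call S/V and t apparent, and without one, withhold them. Budget replicates only for quantities that survive, which may mean comparing d.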